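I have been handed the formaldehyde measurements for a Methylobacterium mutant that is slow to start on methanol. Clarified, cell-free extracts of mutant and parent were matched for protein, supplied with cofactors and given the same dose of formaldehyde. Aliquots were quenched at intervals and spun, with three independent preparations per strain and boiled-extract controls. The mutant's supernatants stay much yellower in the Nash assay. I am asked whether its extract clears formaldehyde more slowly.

A slow mutant with extra formaldehyde in its supernatant makes me pause. In a living culture, that could mean either that the cells are overfull or that they lose metabolites easily while staying normal inside. To separate those possibilities, I would need Purpald measurements on bead-beaten pellets, together with viability counts.

These reactions contain cell-free extract, however. No cell envelope divides the formaldehyde into an inner and an outer pool, and the spin only removes precipitated protein. The liquid assayed is the liquid in which the enzymes worked. The Nash readings answer the question directly, so I will analyze them in the ordinary way.

First, I will subtract the appropriate blanks from the absorbances at 412 nm and confirm that the readings fall within the linear range of the standards. I will convert them to concentrations, correcting for dilution by the quench.

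Second, I will plot concentration against time for each preparation and fit the early, straight portion. The starting values should agree, because every tube received the same dose.

Third, I will subtract the rate of disappearance in the boiled controls, which accounts for losses that need no active enzyme. Specific activity is then the corrected rate of concentration decrease × reaction volume ÷ protein mass. Using µM per minute, mL and mg gives nmol per minute per mg.

Fourth, I will compare the strains with the independent preparations as my replicates, and report the difference with its uncertainty.

If the mutant's slopes are reliably shallower, as the color suggests, I will write that its extract clears formaldehyde more slowly under these assay conditions. That is what I was asked, and the measurements already in hand are enough to settle it.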